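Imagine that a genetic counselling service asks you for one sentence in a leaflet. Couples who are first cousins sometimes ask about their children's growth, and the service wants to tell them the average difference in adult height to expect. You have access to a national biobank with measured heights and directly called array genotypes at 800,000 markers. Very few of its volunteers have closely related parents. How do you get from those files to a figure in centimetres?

Your figure is 0.0625 times a slope, so get that slope right. Regress height on F_ROH, the genome's share in homozygous runs exceeding 1.5 Mb, with age, sex and ten principal components.

Why not the ready-made F_UNI? The culprits appear to be rare recessives, which long runs expose, while F_UNI also picks up luck at common SNPs. You keep only about var(F_ROH)/var(F_UNI) of the slope, and outbred biobanks suffer most. Double the variance, and your leaflet halves the difference.

Labs disagree on this, so test whether F_ROH dominates when you enter both.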